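Sorting gut bacteria with a sugar-binding protein is meant to reveal which species it recognises. Analysts often tidy the sequencing results by deleting anything undetected before sorting. But sorting concentrates rare cells, so genuine binders get deleted too. Whenever scarcity is taken as proof of error, whatever is both scarce and real disappears.

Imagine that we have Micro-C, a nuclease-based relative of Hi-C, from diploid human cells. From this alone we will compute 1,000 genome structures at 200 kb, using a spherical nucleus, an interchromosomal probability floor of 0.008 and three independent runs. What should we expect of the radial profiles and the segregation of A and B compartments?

That floor judges contacts purely by scarcity, so it rejects the uncommon true ones along with the noise. They are our missing bacteria, with one difference. Losing a bacterium shortens a list, whereas losing a multitude of rare contacts moves everything else in the model.

Simulated Hi-C tells us which way: radial profiles go wrong, and compartments separate too weakly. For Micro-C this is a suspicion, but all three runs could agree on an overly mixed nucleus.

So don't stop at 0.008. Continue in stages to about 0.002, since even contacts found in two or three structures help to position chromosomes. If profiles shift more between the last cutoffs than between runs, they still depend on the cutoff. Because Micro-C captures fewer interchromosomal contacts and 0.002 comes from idealized maps, even this may not suffice, so add lamin DamID and FISH restraints where available and compare the profiles with imaging that you haven't fitted.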